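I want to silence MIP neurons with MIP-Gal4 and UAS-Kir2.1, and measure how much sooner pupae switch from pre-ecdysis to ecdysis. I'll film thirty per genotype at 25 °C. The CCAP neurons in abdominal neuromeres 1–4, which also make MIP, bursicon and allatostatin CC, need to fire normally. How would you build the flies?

Your measurement needs a block to be complete in certain cells. Blocks often merely lower an activity, and a sensitive system responds to what remains. A Toxoplasma strain that won't grow in culture without added uracil can still kill immunodeficient mice, probably by living on traces in the host.

You'll be blocking Gal4 with Gal80 in the very cells that start ecdysis. Leftover Kir2.1 there should delay the switch and shrink your acceleration, although that bias hasn't been measured.

Use Pburs-Gal80 or Burs-Gal80. Despite its name, CCAP-Gal80 leaves MIP-Gal4 partly active in those neurons, probably by supplying too little inhibitor, while both bursicon lines suppress it. That ranking rests on larval staining, so cross in UAS-mCD8-GFP and confirm at pupal ecdysis that the cells show CCAP but no GFP. Expect the CCAP/MIP cells in neuromeres 8–9, which lack bursicon, to stay silenced. Then time your animals alongside no-Gal80 and parental controls.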